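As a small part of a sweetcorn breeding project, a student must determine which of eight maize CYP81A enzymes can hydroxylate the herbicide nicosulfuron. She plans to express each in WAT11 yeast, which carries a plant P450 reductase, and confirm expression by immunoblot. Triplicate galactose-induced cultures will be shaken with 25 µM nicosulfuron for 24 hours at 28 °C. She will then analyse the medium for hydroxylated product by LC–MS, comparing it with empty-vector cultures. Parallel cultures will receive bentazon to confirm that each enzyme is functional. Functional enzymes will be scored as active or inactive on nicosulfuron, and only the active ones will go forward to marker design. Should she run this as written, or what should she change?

An inactive score permanently removes a gene from this project, so I care most about what could leave the medium without product. Failed expression should show on the immunoblot, and bentazon turnover would establish folding and coupling to the reductase. Background yeast metabolism is covered by the empty vector, making a positive result fairly easy to believe.

But does bentazon show that nicosulfuron ever reaches the enzyme? It doesn't. Bentazon is a small weak acid, whereas nicosulfuron is considerably larger and more polar, and must cross the yeast membrane and withstand efflux pumps. Acidic medium could help it enter, but also encourages sulfonylurea hydrolysis over 24 hours. Any hydroxylated product must then get back out to be counted. A capable enzyme could therefore pass both controls and still look inactive in all three cultures.

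I also wonder about toxicity, since yeast has the herbicide's target, acetolactate synthase. That depends on the medium's amino acids and on intracellular exposure, and serious inhibition would be visible as poor growth. Limited access worries me more because it leaves no sign.

Would a known nicosulfuron-metabolising enzyme, CYP81A9 from a tolerant line, be enough to rescue the culture assay? It would expose complete failure, but a strong enzyme might yield detectable product at an internal concentration too low for weaker ones. Extracting the cells would recover trapped product without fixing entry. Microsomes from the same strains remove both barriers, retain the reductase and allow a short incubation at neutral pH. For eight enzymes, that is manageable work.

She should score activity in NADPH-supplied microsomes from these strains, keeping the empty-vector and bentazon controls. Poor nicosulfuron access in intact yeast is unproven, but I think it too plausible a risk for discarding genes. She should include functional CYP81A9 as the nicosulfuron positive control, and call an enzyme inactive only when that control works.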